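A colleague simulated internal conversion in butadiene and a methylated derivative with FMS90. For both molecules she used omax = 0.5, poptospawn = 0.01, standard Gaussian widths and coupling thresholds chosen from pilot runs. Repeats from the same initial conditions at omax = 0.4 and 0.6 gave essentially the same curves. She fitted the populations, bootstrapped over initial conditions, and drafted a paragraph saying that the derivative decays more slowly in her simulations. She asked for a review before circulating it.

Keep the fits and circulate the paragraph. Slow decay would be suspect with omax near 0.9 or 0.1, because FMS90 makes that one value both the floor for parent-child overlap at spawning and the ceiling for overlap with existing functions after back-propagation. Either extreme can turn away children needed for population transfer. Her calculations use 0.5 and are stable on either side, so that explanation does not apply. The difference can be read in the ordinary way, as a prediction at her level of theory, with the bootstrap intervals she already has.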